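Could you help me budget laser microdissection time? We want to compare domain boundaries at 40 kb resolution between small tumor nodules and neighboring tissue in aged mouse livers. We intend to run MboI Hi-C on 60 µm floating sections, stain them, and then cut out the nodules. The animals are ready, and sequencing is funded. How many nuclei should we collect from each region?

Normally you would convert the desired resolution into a cell count, but that assumes the chromatin has been cut and religated. At 60 µm, MboI digestion will be poor, so plentiful DNA could still give few contacts.

First, change to 8–10 µm sections. Liver blocks fixed at 17°C in 1% paraformaldehyde for 4 h and quenched with glycine yield sections strong enough for the whole procedure. That includes the hour in 1.2% SDS at 65°C, which you should keep because it aids digestion.

Second, confirm the thickness in nodule tissue, where the limit is not established. Process a thickness series and require a shorter smear after MboI, followed by a sharp high band after ligation. Success with micrococcal nuclease would not settle this, as it works in thicker sections too.

Third, budget around 1,500 diploid equivalents per region for 40 kb. Because thin sections contain partial nuclei, that means about 3,000 nuclear profiles. Verify the harvest by dividing DNA mass by 6 pg, aiming for roughly 9 ng per library.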